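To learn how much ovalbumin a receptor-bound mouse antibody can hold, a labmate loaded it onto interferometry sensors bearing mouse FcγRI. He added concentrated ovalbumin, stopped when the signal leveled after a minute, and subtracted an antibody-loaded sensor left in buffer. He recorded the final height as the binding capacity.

That height may understate capacity. Antigen can speed an antibody's departure from Fc receptors, so the level stretch could be binding canceled by loss that even a steady buffer reference misses. Evidence for these receptors is sparse, so he should check directly. Record five to ten minutes at the highest ovalbumin concentration, alongside equally loaded buffer, unrelated-protein and unrelated-antibody controls. If only the matching pair's raw trace falls faster than the reference, discard the capacity estimate and measure antigen binding with the antibody covalently coupled to amine-reactive sensors.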